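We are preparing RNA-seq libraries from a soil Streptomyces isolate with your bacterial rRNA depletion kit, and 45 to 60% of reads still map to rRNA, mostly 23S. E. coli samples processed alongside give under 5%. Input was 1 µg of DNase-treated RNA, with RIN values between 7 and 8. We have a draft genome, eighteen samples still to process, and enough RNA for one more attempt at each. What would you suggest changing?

The likeliest cause is a poor match between the probes and your isolate's GC-rich rRNA, since the E. coli results show that the reagents and handling are working. I would add custom probes before processing any more samples.

First, map the residual reads to your isolate's rRNA, checking that the draft contains a complete 23S gene. Distinct peaks suggest probe gaps. Cover those regions and their flanks with antisense oligos matched to the kit's chemistry, typically unmodified DNA of about 50 bases for RNase H depletion, or biotinylated oligos for bead capture.

Broad coverage points more towards incomplete hybridisation or overloading. In that case, clean up the RNA, reduce input to 250 to 500 ng if within the kit's range, and follow the denaturation and cooling steps exactly. Fragmented 23S can also escape bead capture, which favours RNase H. If stranded libraries show rRNA reads on both strands, repeat the DNase treatment.

Test the changes on RNA from a fresh culture, with a shallow sequencing run, aiming for under 10% rRNA. Then process all eighteen identically, accounting for the protocol change in any comparison with earlier libraries.

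If that fails, use a Streptomyces-specific probe pool, or keep the current method and sequence about 2.5 times deeper for comparable usable reads.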